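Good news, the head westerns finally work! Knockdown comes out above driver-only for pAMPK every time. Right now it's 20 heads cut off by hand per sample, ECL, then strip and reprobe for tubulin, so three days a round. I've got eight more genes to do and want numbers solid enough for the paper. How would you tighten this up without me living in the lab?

Before scaling up, add the driver crossed to a GFP or luciferase hairpin in a matching vector and site, two unrelated hairpins, and your undriven hairpin. Driving even a targetless hairpin in neurons can roughly double or triple head pAMPK, so beating driver-only doesn't implicate your gene. The size may differ in your setup, so test each knockdown against the non-targeting line, and call hits only when clearly above all the control hairpins.

For speed, I'd switch to two-colour fluorescent detection and stop cutting heads by hand. Incubate rabbit anti-pAMPK and mouse anti-tubulin together overnight, then use 680 and 800 nm secondaries on low-fluorescence PVDF. That takes a day and a half and avoids stripping losses. If you only have ECL, image a total protein stain before blocking and normalise to that.

Snap-freeze flies in liquid nitrogen, vortex, and separate the heads through chilled sieves or sort them on dry ice. Bank everything at −80°C, then homogenise straight into hot sample buffer, about 10 µl per head. Run one dilution series to find the linear range, as two to five heads per lane may be plenty. Match age, sex and collection time, and freeze without CO2, since hypoxia and starvation activate AMPK.

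Then screen all eight genes with three independent crosses each, putting controls on every gel and analysing log ratios with blot as a blocking factor. Save the extra work for hits: fresh replicates, a second non-overlapping hairpin, qPCR for knockdown, and total AMPK on a parallel gel, using an antibody validated in flies. Confirm with a mutant, neuronal CRISPR or RNAi-resistant rescue, since a second hairpin can share the artifact.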